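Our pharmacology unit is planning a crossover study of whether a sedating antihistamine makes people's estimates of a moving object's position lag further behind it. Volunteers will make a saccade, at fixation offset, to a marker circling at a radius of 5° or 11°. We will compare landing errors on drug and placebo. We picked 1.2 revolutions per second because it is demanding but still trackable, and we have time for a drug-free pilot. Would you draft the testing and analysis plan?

Saccades to a circling marker fall increasingly short as its speed along the path rises, even when it remains trackable. At your rate, expect them to cover roughly three quarters of the inner radius and under two thirds of the outer. This appears to involve saccade programming, so a drug effect on landing error need not reflect position estimates. Slowing the marker is the essential change.

1. Express each condition as v = 2πRf, with R in degrees and f in revolutions per second. Yours are about 38 and 83°/s. Gain, or amplitude divided by radius, is approximately 0.39 + 0.56 exp(−0.010v).

2. Specify a minimum gain g. The decline is smooth, so this takes judgement. I suggest 0.85, for which v_max = −100 ln[(g − 0.39)/0.56] gives about 20°/s.

3. Apply f_max = v_max/(2πR). You get 0.64 revolutions per second at 5° and 0.29 at 11°. Use 0.29 if you need a single rate.

4. In the pilot, mix stationary markers with speeds such as 10, 20 and 35°/s. Switch the marker off when the saccade begins, to limit adaptation, and retain short landings. Refit with volunteer random effects, test whether radius improves the fit, and revise the ceilings. The constants rest on little evidence, and rate plus radius may describe gain about as well.

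5. Inspect everyone's gain and peak velocity. Fit peak velocity = a√amplitude to stationary trials and look for moving trials below that curve. Repeat this in every session, since sedation can itself slow saccades.

6. Test your lag hypothesis on direction, separately from amplitude. Near your outer radius at these slower rates, expect an undrugged lag of roughly 80 ms. Directional standard deviation is about √[6.5² + (360f × 0.087)²] degrees, or 11° at 0.29.

If you need faster motion, have volunteers hold fixation and give a perceptual report.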